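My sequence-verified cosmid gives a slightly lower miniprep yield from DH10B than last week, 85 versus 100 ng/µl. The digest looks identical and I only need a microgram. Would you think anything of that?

No, I wouldn't. A 15% difference is ordinary variation between minipreps, and small changes in culture density, lysis or elution volume easily account for it. With a verified sequence and an identical digest, you have no reason to repeat the prep.

About 12 µl gives you your microgram. If that concentration came from a NanoDrop and the exact amount matters, check it with a dye-based assay such as Qubit, since residual RNA can inflate absorbance readings. Otherwise, go ahead and use it.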